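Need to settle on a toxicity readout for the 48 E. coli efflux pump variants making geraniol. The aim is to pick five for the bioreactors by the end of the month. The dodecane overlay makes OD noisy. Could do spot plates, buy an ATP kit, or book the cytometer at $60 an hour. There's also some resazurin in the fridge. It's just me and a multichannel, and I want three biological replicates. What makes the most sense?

I'd use spot plates. They're cheap, suit a multichannel and tolerate a little dodecane. Your 48 variants in triplicate make 144 cultures, which is manageable as one biological replicate on each of three days.

1. Grow 0.5 to 1 mL cultures in polypropylene deep-well plates with your usual overlay and induction. Include the producer with an empty pump vector, the unmodified pump and a nonproducer, and change positions between runs.

2. Pilot the controls first to choose a sampling time, trying about 8, 24 and 48 hours. Dodecane protects cells by extracting geraniol, so everything may look equally healthy. If so, add a challenge without overlay, testing roughly 0.025 to 0.2% geraniol for a dose that costs the empty-vector control one to two logs.

3. Let the phases separate and transfer some of the bottom layer to a fresh plate. Make tenfold dilutions, 20 µL into 180 µL, changing tips at each step.

4. Spot 5 µL of the third through eighth dilutions on well-dried LB agar. Rectangular plates fit the multichannel best. Grow overnight at 30°C to keep colonies separate, and count spots with about 3 to 30. Then bag the plates, keep them at room temperature and recount daily, including spots that looked blank. Product-stressed cells can take days to form colonies, and the delay may differ between variants, so an early ranking could discard a good survivor that recovers slowly. Rank once every variant has gone two days without new colonies. Allow five days or so, though recovery from geraniol may be quicker.

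5. Retest the best ten in flasks, with full plate counts, again read at plateau, and geraniol titers by GC. Choose your five on both, because a variant can look healthy simply by making less product. Freeze overlay samples in glass vials during the screen so you can go back to them.

Spots only resolve differences of about threefold or more. If the finalists are closer than that, a couple of cytometer hours with propidium iodide could help, provided you gate out droplets using a cell-free overlay control. Read it alongside the plates, since cells with intact membranes may still fail to grow.

I'd skip resazurin because efflux and metabolic differences can change its signal independently of survival. The ATP kit would suit a much larger screen, but both pumping and production affect ATP per cell, so you'd still need plates to validate it.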